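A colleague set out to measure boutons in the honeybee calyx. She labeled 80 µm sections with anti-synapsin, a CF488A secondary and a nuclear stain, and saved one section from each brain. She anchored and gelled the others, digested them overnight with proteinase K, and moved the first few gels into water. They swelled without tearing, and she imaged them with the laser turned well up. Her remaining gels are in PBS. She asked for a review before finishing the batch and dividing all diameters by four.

The most useful change is to give the remaining gels both antibodies again before they go into water. Her need for high laser power is unsurprising. Gel formation and proteolysis destroy or release part of the label, and a typical expansion leaves the survivors some 30 to 40 times more dilute. Extra illumination speeds bleaching and replaces none of that dye. Fresh antibodies can add substantial signal even now, perhaps by reaching surviving epitopes or by recognizing anchored fragments of the first primary.

Her early steps can stand, provided they were overnight anchoring in 0.1 mg/ml Acryloyl-X, gelation for 2–2.5 hours at 37 °C, and room-temperature digestion at 8 U/ml. Harsher digestion might leave less to stain.

She should set aside four days or more, beginning with thorough PBS washes. The gels then spend two days at 4 °C in synapsin antibody, diluted 1:50 in PBS with 2% goat serum and 0.2% Triton X-100. They are washed and spend another two days at 4 °C in CF488A secondary, diluted 1:250 in PBS with 1% goat serum. She can then wash and expand them in six baths of water, 15 minutes apiece.

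Nobody can promise a particular gain, since the evidence is descriptive. She can test it within one brain using a single round, a complete repeat, a secondary-only repeat and a section that never sees primary. With depth and settings held constant, she should subtract background and multiply each mean intensity by the cube of that gel's expansion factor. A repeat that merely adds background should be abandoned.

Dividing by four would probably make her boutons too small. The proper divisor is each specimen's mean expanded nuclear diameter over its mean unexpanded diameter, taking ten nuclei of matching type per section. Finally, she should confirm that label reaches the gel's interior, and assess distortion on a nucleus imaged before and after expansion, using similarity registration followed by a B-spline fit.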